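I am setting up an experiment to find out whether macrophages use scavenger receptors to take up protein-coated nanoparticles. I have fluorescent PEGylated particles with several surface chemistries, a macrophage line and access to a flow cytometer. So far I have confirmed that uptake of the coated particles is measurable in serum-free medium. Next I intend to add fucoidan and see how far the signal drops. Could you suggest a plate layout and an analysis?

Give half of your particle wells to particles without protein. A saturating dose of fucoidan can itself drive particle uptake upward, so looking only for a drop could make you overlook a working receptor. This is known for PEGylated polymersomes in serum-free RAW 264.7 cells, and those extra wells will show whether it applies to your system.

For each chemistry, cross coating (present or absent) with treatment (fucoidan or vehicle). Wash away serum, include particle-free wells for each treatment, and titrate to saturation on both particle forms.

In every biological replicate, subtract the particle-free background and express the treated median as a fold change over vehicle. Then ask whether coating alters that fold change, using the coating-by-treatment interaction on log fluorescence.

When the naked particles go up, a decrease for coated ones supports protein recognition, while no change may mean hidden inhibition. A comparable increase for both offers no evidence of recognition. Finish by checking cell viability and surface SR-A1, and use a blocking antibody to establish which receptor is involved.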